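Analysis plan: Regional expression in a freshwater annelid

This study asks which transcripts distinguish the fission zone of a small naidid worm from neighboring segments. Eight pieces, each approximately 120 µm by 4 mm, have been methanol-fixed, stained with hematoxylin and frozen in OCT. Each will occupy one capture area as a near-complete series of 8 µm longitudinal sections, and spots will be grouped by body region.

The natural first choice is to mount each molded block and square its face to the knife. That leaves any internal tilt intact. Expected full-length yield is (diameter − length × tan tilt)/thickness, or 15 sections for a level piece and about six at 1°.

We will therefore re-embed on a surface cut by the knife itself. We will plane blank OCT on the chuck, lock the head, and mark the rotation. Each piece will be recovered cold, cleared of old medium, and placed with its whole length touching the plane. It will be frozen immediately under chilled OCT without thawing the base. After retracting, reseating at the mark and equilibrating, we will save sections from first contact.

Before comparing regions, we will flag series whose ends emerge more than a few sections apart.

This preparation has had little validation. Beforehand, we will compare RNA integrity between re-embedded and conventionally embedded spares, using two or three pieces per extraction.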